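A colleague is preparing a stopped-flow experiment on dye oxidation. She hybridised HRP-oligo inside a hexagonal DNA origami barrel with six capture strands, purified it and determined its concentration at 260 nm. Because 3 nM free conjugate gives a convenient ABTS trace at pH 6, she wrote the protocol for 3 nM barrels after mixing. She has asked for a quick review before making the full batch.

The preparation is reasonable, but the 3 nM setting needs an activity measurement behind it. Whatever instrument records the colour, the UV value counts barrels, including empty ones, and enclosed HRP may work at a different speed.

Her traces could be too shallow or too steep. At pH 5, four-strand open tubes of unknown occupancy can manage only about one fifth of free activity with oPD, and less with TMB. Closed cages with high loading can achieve some nine to ten times free turnover with ABTS at pH 7.5. The evidence points both ways, the cause is untested, and neither figure predicts her barrel.

She should first record traces from 0.3 to 120 nM, using independent loadings. The reference should be 3 nM conjugate with empty, capture-free barrels in identical solution. Capture-free barrels put through loading and purification will expose residual enzyme.

After subtracting blanks, she should calculate r = (initial barrel slope per nM)/(initial conjugate slope per nM), confirm the trace at 3/r nM and size the batch accordingly.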